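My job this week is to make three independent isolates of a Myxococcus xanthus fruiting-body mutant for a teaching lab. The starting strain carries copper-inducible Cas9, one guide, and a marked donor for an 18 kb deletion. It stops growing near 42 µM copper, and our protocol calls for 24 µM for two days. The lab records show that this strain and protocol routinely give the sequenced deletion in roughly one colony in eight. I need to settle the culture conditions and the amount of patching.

Is there any reason to alter the induction? A dose chosen to permit growth can leave a weak guide with too little Cas9, making it look inactive. If I were facing empty screens, I would try about five times the arresting concentration for one generation, with recovery on inducer-free plates, before blaming the guide.

But this very strain already yields the deletion I want at 24 µM. Cas9 is plainly sufficient for the job. A pulse would mainly save some time, and I have a dependable protocol, so I will follow it.

With p near 1/8, the 3/p rule gives 24 colonies for a 95% chance of at least one deletion per culture. I need all three cultures to succeed, so I will patch 48 from each. They must be started separately, since colonies from one flask could be siblings.

I will induce for the usual two days, plate without inducer, and look for marker loss. One isolate per culture will go into the freezer after PCR from outside the arms and sequencing.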